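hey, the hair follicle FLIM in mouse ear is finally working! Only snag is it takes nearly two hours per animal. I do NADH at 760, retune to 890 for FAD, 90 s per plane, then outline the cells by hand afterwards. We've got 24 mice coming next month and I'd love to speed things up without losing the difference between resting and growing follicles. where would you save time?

Nice! My first cut would be FAD, which should roughly halve acquisition time. Reanalyse your pilot with NADH alone, and drop FAD if resting and growing follicles still separate in each mouse.

1. If you need FAD, take all NADH planes at saved positions and retune once, checking alignment afterwards. A few seconds of intensity imaging may do for a redox ratio.
2. Test shorter acquisitions by keeping a random third or half of your existing photons. Pooling pixels per cell or region often makes 30 to 45 seconds enough. Avoid raising power, as pigmented follicles burn easily.
3. Take two or three planes per follicle at consistent landmarks, since extra follicles usually tell you more than adjacent planes.
4. Train Cellpose on your hand outlines and just correct its mistakes. If you don't need single cells, one region per compartment is quicker still. Exclude hair shafts and melanin, whose short lifetime could fake a growth-stage difference.

Time one session first, because if finding follicles dominates, an ear holder and a quick overview map will save more. Then run the long and short protocols on two or three mice, check the difference holds, and fix the settings for all 24. Under an hour each seems a reasonable target.

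Try 740 nm in those test mice too, since keratin inside follicle cells can pass for bound NADH and contributes less at shorter wavelengths. Switch if the stages still separate. If the gap shrinks, part of it may be keratin rather than metabolism.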